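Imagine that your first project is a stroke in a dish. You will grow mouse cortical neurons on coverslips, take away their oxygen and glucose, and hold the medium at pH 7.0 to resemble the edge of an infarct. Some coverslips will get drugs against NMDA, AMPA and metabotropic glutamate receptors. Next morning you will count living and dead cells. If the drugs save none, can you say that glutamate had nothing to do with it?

Your dead-cell count is the product of several routes to injury. Starved neurons release glutamate, which activates its familiar receptors. Meanwhile, protons open a channel called ASIC1a. These routes are connected, because glutamate binds ASIC1a itself and makes it more likely to open in mild acid. Block the familiar receptors and that action remains.

Now look at your drugs. People treat DL-AP5 as diluted D-AP5, but its L-isomer enlarges ASIC1a currents in transfected cells at pH 7.0. Whether that changes an injury assay is unsettled, and avoiding it is easy, since D-AP5 has no such action. But even D-AP5, combined with NBQX and LY341495, drives extracellular glutamate up severalfold in deprived mouse cortical cultures, and at pH 7.0 it makes ASIC1a-dependent death worse.

So here is the procedure. First, choose pure D-AP5 at 50 µM. Add 10 µM NBQX and 10 µM LY341495 only when the question needs them, as ours does. Second, once the drugs are in, match pH to within 0.02 units. Third, deprive the cells for one hour at both pH 7.4 and pH 7.0, with and without blockers. Fourth, and this matters most, repeat every condition in Asic1a-knockout neurons, or with the inhibitor PcTX-1 at 100 ng/ml. Fifth, measure live/dead staining, LDH release and glutamate in the medium.

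What should you expect? Knockout largely prevents the harm that the cocktail adds, and PcTX-1 suppresses the injury.

You will be tempted to blame the extra glutamate. It may indeed drive the channel, or it may spill from cells dying for another reason, such as losing protective metabotropic signals. Your glutamate assay cannot separate those explanations, whereas the channel control tells you something under either.

For this project, then, prepare all eight groups. If the blockers fail and removing ASIC1a activity protects, write that the death depends on ASIC1a, and keep glutamate among your suspects.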